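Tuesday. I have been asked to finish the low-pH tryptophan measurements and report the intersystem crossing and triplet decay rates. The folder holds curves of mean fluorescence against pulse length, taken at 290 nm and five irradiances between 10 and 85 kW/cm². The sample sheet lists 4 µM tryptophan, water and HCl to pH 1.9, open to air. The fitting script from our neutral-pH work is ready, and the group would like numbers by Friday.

There is no buffer on that sample sheet. In acid alone, tryptophan gets brighter from roughly 0.5 to 10 µs, right across the 1–3 µs triplet relaxation. The likely explanation is that excitation drops the carboxyl pKa from about 2.5 to 1, producing bright zwitterions that are slow to take a proton back. Our script only knows about darkening, so it would return too little triplet, or none. I need fresh samples.

HEPES looks odd at this pH, but I want it for speed. Exchange runs at approximately 0.8×10⁶ s⁻¹ + 0.8×10⁹ M⁻¹s⁻¹ × [HEPES]. At 40 mM, that gives about 33 µs⁻¹, some forty times the triplet decay rate.

1. I will dissolve 0.477 g HEPES, add tryptophan for a final 4 µM, titrate to pH 1.9 with HCl and make up to 50 mL.
2. I will compare 0, 2, 10, 30 and 40 mM HEPES at 85 kW/cm². The shape must settle as well as lose its hump, since leftover brightening can hide inside a decay.
3. I will repeat the five irradiances at 1% duty cycle and include a deoxygenated portion to increase the triplet population.
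4. I will fit everything jointly with a triplet, a radical relaxing in 60–100 µs and a slower dark state. Below saturation, build-up is b = σΦ·τ·kisc, the product of excitation rate, fluorescence lifetime and intersystem crossing rate. With triplet decay rate kt, relaxation occurs at b + kt with amplitude b/(b + kt).
5. I will replace the script's 3 ns with the lifetime at this pH, nearer 1 ns, or kisc could come out threefold low.

The neutral values in air, about 28 µs⁻¹ for kisc and 0.74 µs⁻¹ for kt, are only guides because they are not independently established in acid. My report should also say that 100 ns pulses cannot resolve a protonated triplet lasting about 26 ns.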